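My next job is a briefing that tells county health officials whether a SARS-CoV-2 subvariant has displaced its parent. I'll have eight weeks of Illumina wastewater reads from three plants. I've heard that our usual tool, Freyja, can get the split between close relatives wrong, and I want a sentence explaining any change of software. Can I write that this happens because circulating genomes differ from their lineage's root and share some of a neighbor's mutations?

I can offer that as the most likely cause, but a bare "because" would overstate it. The effect itself I can state outright. Freyja's root barcodes misallocate abundance between neighbors at good depth, produce spurious minor lineages, and can show only the child while the parent remains common. That last error would look exactly like the displacement I'm being asked about.

My wording will be: "Our previous software can credit one subvariant's share to a close relative, most likely because circulating viruses differ from their reference pattern and carry some of the relative's mutations." If I mention the false minor lineages, I'll give overfitting and that mismatch as two possibilities.

For the numbers I need WEPP. On short reads it cuts abundance error about fivefold, and its wastewater estimates sit closer to clinical proportions. My first task is to get a complete, lineage-labeled, mutation-annotated tree that runs through all eight weeks. If the subvariant isn't in the tree, neither tool will find it, and I could wrongly reassure the county.

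The defaults give me a workable procedure. I'll mask bases below Phred 20 and alleles below 0.5%. Reads then get placed on the tree by parsimony, and a greedy search keeps up to 300 haplotypes. Each brings at most 50 neighbors, for a pool of about 5,000. The fit minimizes depth-weighted absolute differences between measured and predicted allele frequencies.

Next, haplotypes below 0.5% are merged into their closest candidate, rarest first, and the proportions are refitted. Each survivor recruits up to 500 neighbors within two mutations. Fitting, merging and expansion continue until nothing changes, with a cap of ten rounds. Finally, I'll sum by lineage for each plant and week.

I'll judge displacement from those totals and keep "most likely" in the sentence about the cause.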